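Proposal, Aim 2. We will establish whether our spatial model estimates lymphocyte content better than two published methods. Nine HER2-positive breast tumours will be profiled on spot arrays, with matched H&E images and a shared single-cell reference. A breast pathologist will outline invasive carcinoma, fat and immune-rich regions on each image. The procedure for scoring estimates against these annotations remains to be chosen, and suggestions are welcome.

Review. The annotations will be made by searching a large field and marking what stands out. That process supplies evidence for the marked places and much less for the others. If a score treats both as equally certain, the searcher's oversights are charged to whichever method catches them.

Should your model recognise lymphocytes in an area labelled only as carcinoma, it would collect false positives while a blunter competitor went unpenalized. The aim could fail because the model works.

Even outlines of "immune-rich regions" can omit complete, dense infiltrates. Please describe unmarked spots as unverified on all nine slides, and write in an audit. For every method, select unmarked spots above the slide's third quartile plus 1.5 times its interquartile range. Combine these with the same number of random other spots and with annotated positives. A second pathologist, blinded to group and prediction, should grade the shuffled, spot-sized crops on a three-point scale. Infer omissions if candidates outrank random spots in a one-sided rank-sum test and resemble the positives.

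State now which grade will count as positive. Commit to reporting scores with the original labels, with reviewed spots corrected, and with disputed spots excluded, and to calling the comparison unresolved if the order changes.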